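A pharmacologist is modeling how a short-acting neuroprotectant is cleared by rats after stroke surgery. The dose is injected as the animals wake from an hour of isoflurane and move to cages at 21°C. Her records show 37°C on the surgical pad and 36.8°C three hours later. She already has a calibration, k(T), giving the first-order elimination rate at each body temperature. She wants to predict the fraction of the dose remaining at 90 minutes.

These readings arise at either end of a changing heat balance. With body heat capacity C, C × dT/dt = heat production + external heating − heat loss. Isoflurane suppresses production and increases loss through the skin, while the pad makes up the difference. Removing the pad ends that supply before thermoregulation recovers, so temperature falls, even in an awake rat.

Her two readings therefore probably straddle a trough. As a provisional curve, join 37°C at waking to 34.5°C at 45 minutes, then rise gradually to the three-hour reading. Add no fever without evidence from her preparation.

The amount of drug, A, obeys dA/dt = −k(T(t)) × A. Integrating over eighteen five-minute intervals gives:

Fraction remaining ≈ exp[−5 × Σ k(Tᵢ)],

where k is per minute and Tᵢ is each interval's midpoint temperature. If cooling slows elimination, using k(37°C) throughout underestimates what remains.

The provisional curve comes from limited evidence in rats without stroke. She should replace it with implanted logger readings taken every five minutes, calculating each rat's fraction before averaging.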